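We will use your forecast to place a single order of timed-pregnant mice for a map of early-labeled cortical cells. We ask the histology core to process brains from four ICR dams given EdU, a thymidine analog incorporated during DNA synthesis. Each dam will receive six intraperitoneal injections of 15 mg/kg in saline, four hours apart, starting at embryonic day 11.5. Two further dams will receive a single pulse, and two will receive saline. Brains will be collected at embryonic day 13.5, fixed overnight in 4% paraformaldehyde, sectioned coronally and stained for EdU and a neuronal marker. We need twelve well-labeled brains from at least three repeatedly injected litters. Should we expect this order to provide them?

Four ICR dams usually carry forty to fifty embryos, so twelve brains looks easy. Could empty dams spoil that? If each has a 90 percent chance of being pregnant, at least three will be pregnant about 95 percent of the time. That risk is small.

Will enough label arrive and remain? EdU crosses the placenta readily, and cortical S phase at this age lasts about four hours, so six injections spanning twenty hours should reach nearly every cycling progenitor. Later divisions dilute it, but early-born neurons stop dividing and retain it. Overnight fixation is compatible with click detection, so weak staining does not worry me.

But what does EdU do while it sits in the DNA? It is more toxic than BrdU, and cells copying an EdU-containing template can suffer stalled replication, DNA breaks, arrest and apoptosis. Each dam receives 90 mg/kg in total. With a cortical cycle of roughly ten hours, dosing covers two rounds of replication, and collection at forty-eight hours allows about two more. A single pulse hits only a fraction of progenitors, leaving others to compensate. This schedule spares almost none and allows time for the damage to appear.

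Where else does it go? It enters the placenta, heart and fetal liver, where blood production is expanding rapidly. That makes some cost to growth plausible, but exposure alone does not tell me that embryos will die. The total is under twice the 50 mg/kg often given in one injection, and free EdU clears between doses. So when would a modest injury turn into a lost litter? The demanding moments are birth and the days afterward, when pups must breathe, suckle and be accepted by a much-handled mother. Here the brains come out at day 13.5, with the embryos still supported by the dam and delivery nearly a week away. Stillbirth and abandonment cannot subtract anything from this yield.

Would some cell death spoil the remaining material? It could matter for exact cell counts, but the request is for well-labeled brains, and only about four are needed from each of three litters.

Yes, I expect this order to be enough, and I would proceed with the stated schedule. An empty dam or two is the main remaining risk, and it is small. Use the saline brains already planned to check for cortical thinning before interpreting the map.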